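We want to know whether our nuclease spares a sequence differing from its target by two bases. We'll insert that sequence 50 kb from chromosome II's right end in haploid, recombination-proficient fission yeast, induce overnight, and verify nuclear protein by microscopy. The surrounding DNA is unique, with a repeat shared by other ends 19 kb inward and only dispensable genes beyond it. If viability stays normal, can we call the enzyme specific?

Most people would ask whether the enzyme is expressed, but your microscopy covers that.

The harder issue is that you would declare an activity absent because one of its possible consequences is absent. Whenever that consequence needs something more, activity is underestimated. AirID, an enzyme that puts biotin on neighbouring proteins, shows no detectable labelling of itself even when active, possibly because suitable attachment sites are inaccessible.

Your assay needs the cut to be deadly, so it could clear an enzyme that cleaves the mismatch efficiently. At this position nearly all cut cells recover. They lose the tip, and degradation exposes the inward repeat, which gains a new end by recombination.

Normal viability would therefore say nothing about specificity. Put the mismatched and perfect sequences at lys1 in separate strains, where essential genes flank the break, and compare survival against a no-site control. Also measure early cutting by Southern blot, and claim discrimination only if the perfect target is cut while the mismatch stays detectably intact.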